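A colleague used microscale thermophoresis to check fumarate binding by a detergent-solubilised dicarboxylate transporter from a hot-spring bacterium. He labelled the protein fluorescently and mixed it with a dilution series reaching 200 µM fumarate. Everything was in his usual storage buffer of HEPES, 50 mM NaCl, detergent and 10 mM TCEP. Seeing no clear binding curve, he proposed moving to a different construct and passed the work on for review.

This experiment does not yet justify abandoning the construct. Even the most concentrated capillary held fifty times more TCEP than fumarate. TCEP is easily overlooked as a large reducing agent, but it is also a tricarboxylate, and a site that accepts two carboxylates may leave the extra bulk outside. If the site was already mostly occupied, the fumarate curve could have moved beyond the range tested.

He should exchange the same protein into reductant-free buffer and repeat the series. Simple dilution may leave too much TCEP behind. Parallel series should contain 0.5 mM TCEP, 10 mM TCEP and 10 mM β-mercaptoethanol, all at identical final pH, sodium and potassium. He should also check that the reductants do not alter the label's fluorescence.

Binding that disappears only with high TCEP would implicate the additive, and affinity should then be measured without it. Such interference is plausible but unproven for this protein. If every series stays flat, it becomes reasonable to question the construct, the ligand or the readout.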